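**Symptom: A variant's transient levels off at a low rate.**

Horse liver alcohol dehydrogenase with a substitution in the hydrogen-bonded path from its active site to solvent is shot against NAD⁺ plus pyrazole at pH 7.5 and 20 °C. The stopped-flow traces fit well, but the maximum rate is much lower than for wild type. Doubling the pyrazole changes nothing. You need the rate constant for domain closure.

**Likely error.** Reporting this maximum could badly underestimate closure. Bound pyrazole still has to deprotonate and form an adduct, and a broken proton relay can slow that first-order step at any pyrazole concentration.

**Remedy.**

1. Change the trap's chemistry. Repeat with trifluoroethanol (4–30 mM), which forms no adduct, and with caprate, which has no proton to lose.
2. Record tryptophan quenching (295 nm excitation, 320–340 nm emission) for variant and wild type. Vary both NAD⁺ and trap, and extrapolate to saturation.
3. Compare the limiting rates. A step preceding trap binding cannot depend on the trap, so a large loss confined to pyrazole implicates pyrazole chemistry.
4. Fit the fastest trap's full traces together by numerical integration, with a fluorescence factor for each enzyme species, to extract closing and reopening constants. Reject models needing very different closure constants for different traps.

**Limits.** Experience with this remedy is narrow, and the fastest trap may still partly limit the rate. Check the implied dissociation constants against steady-state values. If the traps agree, keep your original assay.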